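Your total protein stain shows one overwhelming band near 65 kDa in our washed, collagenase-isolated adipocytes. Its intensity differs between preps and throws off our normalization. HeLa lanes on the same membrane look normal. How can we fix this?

That band is most likely BSA (66 kDa) carried over from the isolation buffer, and washing doesn't reliably clear it. Digestion and wash buffers commonly contain 10 to 40 mg/mL, and adipocytes yield so little protein that a small trapped volume can dominate the lysate. Your normal HeLa lanes indicate that the stain is working.

To check, run about 0.5 µL of isolation buffer and some final wash beside a lysate and 2 µg of BSA. A matching band in the final wash points to carryover. If none of your solutions contains BSA or serum, albumin from the tissue's own blood is the next candidate, so rinse the minced tissue thoroughly before digestion.

For your next prep:

- If the cells go straight to lysis, leave BSA out of the digestion, then wash three times in ten volumes of warm, BSA-free buffer. Yield needn't suffer, but confirm that by digesting one sample with and without BSA.
- Let the cells float for three to five minutes each time, and remove the liquid underneath with a gel-loading tip or long needle.
- Transfer the cells to a fresh tube with a wide-bore tip before the last wash, leaving behind protein on the walls.
- Drain well and lyse in about one packed cell volume. Spin, collect beneath the fat and measure protein.

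Expect lower protein readings and stronger cellular bands at the same nominal load. If you need BSA for culture or functional assays, wash thoroughly before lysis and normalize to a validated cellular protein such as actin. If extra washing breaks the cells, which shows as free oil, a brief spin through dinonyl phthalate separates them from the medium with less handling.

For existing blots, normalize to the same region of every lane, excluding roughly 55 to 75 kDa, and re-image if needed to bring the remaining bands clearly above background. If they are too faint, rerun with loads adjusted using that albumin-free signal or a housekeeping protein such as actin or vinculin, provided it is stable under your conditions. The original protein assay values include the albumin, so they won't give equal cellular loading. Targets near 65 kDa are best repeated with fresh, BSA-free preps, because albumin can distort or mask them, or bind antibodies and give a false band.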